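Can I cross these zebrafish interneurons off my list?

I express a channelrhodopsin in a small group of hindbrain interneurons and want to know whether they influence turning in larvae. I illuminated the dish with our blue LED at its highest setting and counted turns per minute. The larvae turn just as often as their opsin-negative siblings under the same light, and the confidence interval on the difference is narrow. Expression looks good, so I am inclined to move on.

**Best answer:** A turn count like yours comes from light acting on the opsin, the surrounding circuit responding, and the fish seeing the light. Each depends on brightness in its own way. Their combined effect can be present in dim light and vanish, or even reverse, in bright light. Your narrow interval describes only the setting you used.

Keep the cells on your list and repeat at 1, 5, 20 and 100 percent, with pulse timing fixed. Measure irradiance at the larvae, and run opsin-negative siblings at every level. For each level, subtract the sibling mean from the experimental mean and give a confidence interval, correcting for multiple comparisons. Test the genotype-by-dose interaction before saying that the levels differ. Check that the fish still swim normally, and confirm any effect in a fresh clutch.

The evidence for effects lost in bright light is narrow and comes from flies, so this series is how you learn whether it applies to your fish. Until then, report that no effect was detected at the irradiance tested.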